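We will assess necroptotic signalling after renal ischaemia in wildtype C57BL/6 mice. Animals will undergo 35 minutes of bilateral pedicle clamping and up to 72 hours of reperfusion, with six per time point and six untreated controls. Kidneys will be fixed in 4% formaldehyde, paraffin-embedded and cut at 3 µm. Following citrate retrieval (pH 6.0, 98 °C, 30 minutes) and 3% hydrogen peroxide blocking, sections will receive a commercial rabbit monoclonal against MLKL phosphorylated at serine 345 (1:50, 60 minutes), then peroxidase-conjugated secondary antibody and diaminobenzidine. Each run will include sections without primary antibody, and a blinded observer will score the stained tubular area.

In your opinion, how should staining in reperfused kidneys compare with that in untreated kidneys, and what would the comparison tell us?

Let's follow the signal from the cell to the score. RIPK3 phosphorylates a fraction of MLKL, which moves to membranes and ruptures them. The cell may then be shed, and the phosphate can be removed before fixative penetrates. Our true target is therefore probably scarce, focal and short-lived, and weak staining would not exclude necroptosis.

Next we add antibody at 1:50 to heavily retrieved tissue. After 35 minutes of ischaemia, that tissue contains necrotic tubules, protein casts and many stress-induced phosphoproteins. Debris can adsorb antibody, and a phospho-specific monoclonal can recognise similar phosphorylated sequences on other proteins. How much would it take to mislead us? Very little, because damage can cover much of the outer medulla while genuine phospho-MLKL may occupy only a small fraction. This background would also rise with injury, exactly as our hoped-for signal should.

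Then we add secondary antibody and diaminobenzidine. Omitting the primary reveals residual peroxidase and secondary binding, so those are covered, but it cannot show what the primary binds. Untreated kidneys cannot show this either, since they lack the injured material. Finally, area scoring combines every source of brown into one number.

We should expect little staining in untreated kidneys and more in damaged tubules after reperfusion, probably clear by 12–24 hours. However, much of that increase could well be independent of MLKL, so the comparison alone shows injury-associated staining and does not establish necroptotic signalling. To tell them apart, we need Mlkl-knockout kidneys subjected to the same ischaemia and stained in the same run, comparing similarly damaged tubules. Staining that persists there is off-target. An isotype control and phosphatase treatment help, although other phosphoproteins would also lose their signal with phosphatase. We should claim MLKL activation only for staining that disappears in the knockout, ideally supported by a knockout-controlled immunoblot band near 54 kDa.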